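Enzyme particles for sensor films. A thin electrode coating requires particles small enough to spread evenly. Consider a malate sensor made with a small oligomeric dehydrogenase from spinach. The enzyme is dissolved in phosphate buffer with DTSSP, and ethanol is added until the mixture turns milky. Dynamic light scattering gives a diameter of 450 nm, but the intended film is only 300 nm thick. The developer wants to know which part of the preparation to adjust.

The telling detail is that DTSSP is already in the vessel when the ethanol arrives. One might expect it to arrest growth, so that more would give finer particles. It can instead coarsen them as the dose increases. The proposed, unproven reason is that it makes fleeting contacts between crowded clusters permanent.

Assembly should therefore precede fixation. Four volumes of ethanol are added slowly to stirred, crosslinker-free enzyme at about 3 mg/mL. The particles are sedimented for 15 minutes at 15,000 × g and sonicated into the original volume of amine-free buffer. They then receive 5 mM DTSSP for one hour at 4 °C, followed by a 15-minute quench in 30 mM Tris at pH 7.4 and a wash.

Support for this approach is narrow, and a plant enzyme may behave differently. Both preparations should be sized in one aqueous buffer, with electron microscopy to identify clumps and an assay to confirm activity. Poor protein recovery may mean that unfixed cores have dissolved. In that event, only the minimum early dose needed to hold them together is restored.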